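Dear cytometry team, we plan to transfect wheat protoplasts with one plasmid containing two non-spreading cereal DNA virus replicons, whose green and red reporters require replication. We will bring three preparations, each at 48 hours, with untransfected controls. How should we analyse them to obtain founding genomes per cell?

Dear colleague, your answer depends on a mixing ratio that nobody has measured. Guessing such inputs transfers their error to the result. Appetite researchers meet this when they assume that rats begin meals empty, and consequently overrate how filling small meals are.

Your equivalent would be assuming equal colours. Any imbalance would reduce doubles and understate founders. In another plant DNA virus system, replicons delivered on one plasmid can found very unevenly, enough to halve the estimate. For yours, that is only a suspicion.

Doubles alone cannot settle it, so we will gate green-only (G), red-only (R) and double (B) cells separately. Balanced founding should give similar G and R. For each preparation, we will estimate green founders as ln(1 + B/R) and red as ln(1 + B/G), then send you their sum and shares.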